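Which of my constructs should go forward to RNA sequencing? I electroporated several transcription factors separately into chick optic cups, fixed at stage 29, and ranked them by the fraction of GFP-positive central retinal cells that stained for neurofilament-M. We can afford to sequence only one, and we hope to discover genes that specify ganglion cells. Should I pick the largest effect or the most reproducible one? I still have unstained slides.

Rank them again by Islet1-positive, Prox1-negative cells before you pay for sequencing. Neurofilament-M, like RA4, is switched on transiently across all the retina's neuronal lineages. Your winner might just promote differentiation, or even amacrine production, and you would be sequencing the wrong program. Filtering by migratory shape or closeness to the vitreous cannot fix this, as amacrine and horizontal precursors share both.

Select 10 µm sections from matching locations 50–600 µm from the optic nerve head. Label them with mouse Islet1 antibody at 1:50, rabbit Prox1 antibody at 1:5,000 and DAPI, then examine all layers in thin confocal planes. Stage 29 is day 6, when cholinergic amacrine cells with the same profile are emerging, so also reject anything expressing choline acetyltransferase, or confirm the ranking with Brn3a. For each embryo, divide the qualifying GFP cells by all GFP cells.

Test every construct for Islet1 overlap with AP2α, which would undermine the readout. Then sequence one that reproducibly exceeds your GFP-only control, remembering that markers only estimate eventual fate.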